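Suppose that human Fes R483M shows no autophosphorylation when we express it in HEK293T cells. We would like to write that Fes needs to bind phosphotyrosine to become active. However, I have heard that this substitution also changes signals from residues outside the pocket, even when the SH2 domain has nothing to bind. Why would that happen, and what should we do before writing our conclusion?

It does happen. In the isolated, ligand-free Fes SH2 domain, R483M shifts the amide NMR signals of G463 and E469. The reason is unsettled, as the origin of such signals makes clear.

An amide's peak position reflects its local electronic environment, which depends on both conformation and nearby charges. Replacing arginine with methionine removes a positive charge and may also alter packing. The shifts could therefore be a harmless electrostatic response or a sign of structural change. They cannot come from losing a bound peptide, because neither sample contains one.

Now consider where the activity comes from. G463 and E469 lie on a surface that touches the kinase domain and supports catalysis. G463V abolishes activity while leaving the isolated domain's phosphopeptide affinity unchanged. A blank autophosphorylation lane can thus arise without any loss of binding, and your blot cannot say why R483M fails.

It follows that you need comparisons in which wild type has no ligand either.

1. Record ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and R483M SH2 domains, without peptide and under identical conditions. Map each residue's change onto the active-state interface. This locates changes without measuring their catalytic cost.
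2. Purify wild-type, R483M and G463V kinase, and match their activation-loop phosphorylation, since unequal phosphorylation can itself change rates.
3. Measure initial rates with equal enzyme amounts on a short unprimed peptide, which offers the SH2 domain no docking site.
4. Repeat with a separate SH2-binding phosphopeptide that cannot be a substrate, to see whether occupying the pocket changes the rate.

Step 3 carries the decision. If R483M trails wild type there, the evidence points to a defect independent of binding. In that case, leave the binding requirement out of your conclusion and try another pocket substitution first.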